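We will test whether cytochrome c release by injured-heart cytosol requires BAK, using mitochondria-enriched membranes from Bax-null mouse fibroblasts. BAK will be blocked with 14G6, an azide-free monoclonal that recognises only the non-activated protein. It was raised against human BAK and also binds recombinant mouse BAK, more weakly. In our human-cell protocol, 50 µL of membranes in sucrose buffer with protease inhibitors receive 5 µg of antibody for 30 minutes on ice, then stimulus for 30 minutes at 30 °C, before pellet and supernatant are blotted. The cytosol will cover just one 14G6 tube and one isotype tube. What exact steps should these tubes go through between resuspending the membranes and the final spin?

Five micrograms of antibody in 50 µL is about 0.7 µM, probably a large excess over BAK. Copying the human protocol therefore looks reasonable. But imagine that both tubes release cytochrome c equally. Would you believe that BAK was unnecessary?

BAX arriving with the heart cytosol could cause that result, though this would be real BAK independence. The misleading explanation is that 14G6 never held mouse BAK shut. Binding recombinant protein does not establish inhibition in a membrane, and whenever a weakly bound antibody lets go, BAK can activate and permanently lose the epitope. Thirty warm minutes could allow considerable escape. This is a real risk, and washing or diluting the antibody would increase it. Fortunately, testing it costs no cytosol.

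But will the antibody have bound in the first place? Weaker binding can mean slower association as well as faster release, and cold generally slows association further. Half an hour on ice may therefore cover human BAK while leaving much of the mouse protein free. Warming only after cytosol arrives would make binding race against an activation that destroys the epitope.

That is a risk, and the stated facts cannot give its size. How strongly a particular antibody depends on temperature is learned only by trying it. Still, these membranes already tolerate 30 °C in the assay, so letting the antibody bind there first costs little.

Resuspend the membranes in sucrose buffer with protease inhibitors and dispense two 50 µL portions. Add 5 µg of 14G6 or isotype and incubate both for 30 minutes at 30 °C. Without washing, add equal volumes of cytosol, incubate for another 30 minutes at 30 °C, and spin. Beforehand, rehearse this on spare membranes with truncated BID to confirm blockade, including an unstimulated tube to check that the extra warmth causes no leakage. I am fairly confident that warm binding is the better choice, though less sure that inhibition will be complete.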